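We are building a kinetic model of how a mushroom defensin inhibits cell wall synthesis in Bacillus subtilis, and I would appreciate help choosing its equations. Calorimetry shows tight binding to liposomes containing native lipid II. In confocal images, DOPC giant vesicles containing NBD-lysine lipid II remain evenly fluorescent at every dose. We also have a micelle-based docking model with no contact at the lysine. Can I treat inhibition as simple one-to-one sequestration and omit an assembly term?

Most people would first fit the one-to-one model, but your images cannot justify omitting assembly. Your dye is on the pentapeptide, where it can suppress clustering by ligands that engage the stem. Micelle models can miss that engagement, and even a mobile lysine would not exclude it. The essential change is to move the dye to the tail's far end.

1. Phosphorylate omega-azido undecaprenol, then convert it to azido-lipid II with MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc.
2. Combine 0.1 mM azido-lipid II, 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol. Leave overnight at room temperature in darkness.
3. Purify on DEAE cellulose and measure the concentration by phosphate assay.
4. Electroform DOPC vesicles with about 0.4 mol% product in 300 mM sucrose. Transfer them into defensin in 300 mM glucose on BSA-coated slides. Excite at 488 nm and look for patches, using untreated vesicles for comparison.
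5. Compare binding to both probes and native lipid II. Preserved binding does not guarantee preserved assembly.
6. Confirm the answer without dye. Use atomic force microscopy on supported bilayers with 1 mol% native lipid II. Alternatively, measure solid-state NMR transfer between separately nitrogen-15- and carbon-13-labelled defensin, with 0.5 mol% lipid II to limit crowding. Include membranes lacking lipid II.
7. Repeat in 1:1 DOPC/DOPG, with and without 1 mM calcium, because behaviour in pure DOPC may not reflect bacteria. Titrate to see whether assembly starts near the minimum inhibitory concentration.

Do not skip the dye-free check. Evidence on label position is qualitative and limited, and tail labels may disturb ligands that contact the tail. Include an assembly term if native complexes assemble at relevant concentrations, remembering that this alone does not establish how cells die. If both the tail probe and the native test are negative, simple sequestration is a reasonable starting model.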